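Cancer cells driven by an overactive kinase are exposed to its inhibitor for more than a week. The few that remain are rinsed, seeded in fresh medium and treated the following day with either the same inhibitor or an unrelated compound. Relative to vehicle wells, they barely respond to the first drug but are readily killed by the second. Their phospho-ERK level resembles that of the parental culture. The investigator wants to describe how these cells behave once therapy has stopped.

**1. Which measurement must come before any interpretation?**

Measure phosphorylation of the drug's own target in washed vehicle wells at dosing and readout, because inhibition can outlast rinsing. Using phospho/total ratios, calculate the recovered fraction as (washed − maintained on drug)/(parental − maintained on drug). Normal phospho-ERK is insufficient, since other receptors can drive it. Little is established about recovery times, so sample across roughly two weeks.

**2. If that fraction is near zero, how do the two results change?**

The rechallenge compared inhibited cells with other inhibited cells, so it may overstate tolerance. If a control that should read 100 reads 80, a treated signal of 40 appears as 50% viability instead of 40%. The second compound acted while the kinase was off, so its effect alone remains untested.

**3. Why not just rest the cells for a month?**

Tolerance reverses off drug, so the state of interest could vanish. Use the earliest time of verified recovery, confirm tolerance again, and give the second compound with and without the first. If both tolerance and sensitivity have gone, the experiment cannot settle the matter.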